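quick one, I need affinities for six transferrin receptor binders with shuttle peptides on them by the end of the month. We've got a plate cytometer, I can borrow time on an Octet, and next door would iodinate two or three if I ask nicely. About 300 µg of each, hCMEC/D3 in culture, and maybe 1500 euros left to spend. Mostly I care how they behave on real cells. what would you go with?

I'd run all six on hCMEC/D3 with the plate cytometer. Detect with a fluorescent Fab against a shared tag or Fc, or lightly label 50 µg of each if there isn't one.

Detach with Accutase and use 50,000 cells per well, with twelve threefold dilutions from 1 µM in 50 µL. Incubate for three hours at 4 °C to stop uptake, increasing volume at low concentrations to avoid depletion. Report apparent Kd from three runs.

Shuttle peptides can stick independently of the receptor, so include a TfR knockdown and, if available, peptide-free binder. If you also block with excess binder, do the same on cells lacking human TfR and discount any drop there, since even peptide-free competitor may reduce nonspecific sticking. Spend the money on detection reagent, siRNA and human TfR ectodomain for an Octet afternoon to check the ranking and off-rates. Iodinate only if a finalist is too tight or dim for flow.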